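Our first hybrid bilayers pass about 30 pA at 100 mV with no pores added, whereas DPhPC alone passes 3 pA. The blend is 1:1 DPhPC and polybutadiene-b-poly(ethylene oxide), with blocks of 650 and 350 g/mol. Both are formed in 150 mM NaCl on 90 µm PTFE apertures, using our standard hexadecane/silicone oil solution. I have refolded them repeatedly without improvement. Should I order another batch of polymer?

Change the oil first. This blend reportedly leaks with silicone oil even though DPhPC seals, and refolding leaves that oil in place.

Take a silicone-free chamber and film, apply 4% v/v hexadecane in pentane, and wait two minutes. Form the bilayer and let it settle for five to ten minutes. Look for normal capacitance and [I(V) − I(0)]/V below about 0.1 nS.

The evidence is only qualitative, so try both compositions with both oils on several independent membranes. Leakage limited to hybrids with silicone means you can keep your polymer.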